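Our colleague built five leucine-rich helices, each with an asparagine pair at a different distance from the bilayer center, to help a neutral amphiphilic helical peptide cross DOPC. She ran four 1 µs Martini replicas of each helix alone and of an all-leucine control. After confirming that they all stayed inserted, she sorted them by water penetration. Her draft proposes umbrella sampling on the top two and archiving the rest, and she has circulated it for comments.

The simulations are suitable, but the sorting may archive the strongest design. Water entry is usually greatest for asparagines at intermediate depth. A pair at the center admits less water yet generally lowers the barrier further, because it reduces the density of lipid tails in the core.

She can measure this from her existing runs. In each frame, she should count tail beads lying within 2.0 nm of the helix in the membrane plane and within 0.5 nm of the center in height. Subtracting each design's mean from the control's gives its depletion, which should set the order. Excess water over the control, using limits of 2.5 nm and 2.0 nm respectively, can then distinguish similar designs. The shifts may be only a few percent, so she needs errors from her replicas, and should favor the deeper pair wherever differences are unresolved.

This ordering has not held up uniformly in other labs. Her umbrella sampling should test it by covering the two most depleted designs as well as the wettest.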